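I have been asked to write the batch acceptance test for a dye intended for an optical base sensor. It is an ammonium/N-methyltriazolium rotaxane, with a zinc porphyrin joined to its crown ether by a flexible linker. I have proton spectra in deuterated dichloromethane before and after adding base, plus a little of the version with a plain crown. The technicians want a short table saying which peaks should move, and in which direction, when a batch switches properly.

My first impulse is to copy the table for ordinary shuttles, where N–CH₃ moves upfield. That could make us reject good batches. With this pendant, I should expect the methyl to move downfield by about 0.6 ppm.

I need to start with what the porphyrin can reach in each state. Electrostatics and π-stacking probably fold the protonated dication tightly, letting the porphyrin shield the empty triazolium. Base sends the crown onto that station and loosens the fold, so the methyl can lose more shielding than the crown supplies. A long spacer would not rule this out, and even a short linker can turn back.

Next I need independent evidence of ring position. I will base acceptance on changes near +1.5 ppm for the triazolium C–H, +0.7 ppm for its neighboring CH₂, and −1.2 ppm for the CH₂ groups flanking the ammonium. If those agree, the ring has moved.

Then I will switch the plain-crown sample under the same conditions. Its methyl should go upfield. I will also look through the dye's spectra for changes of 0.1–0.4 ppm far from either station, which would hint at folding.

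If the sensor designers need distances, I will run repeated CREST searches with GFN-xTB on both states. I will keep closed, half-open and open conformers, sorted by solvent-accessible surface area and contacts at zinc. Each gets a free energy, G = E(gas, DFT) + G(thermal) + ΔG(solvation), since the last two terms can change the ranking. Normalizing exp(−ΔG/RT) within each state gives populations, and I must check that the populated structures account for the methyl shift.

The folding picture rests mostly on implicit-solvent calculations, and I trust the sign more than the size or the explanation. My table will therefore list a downfield methyl as expected, without making 0.6 ppm a pass limit.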